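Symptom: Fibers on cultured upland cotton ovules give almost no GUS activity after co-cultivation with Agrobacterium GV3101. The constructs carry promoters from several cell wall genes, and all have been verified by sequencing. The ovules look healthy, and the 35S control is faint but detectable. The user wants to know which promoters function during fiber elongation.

Scoring these promoters as inactive could mistake poor delivery for a lack of transcription. When even 35S is faint, weaker promoters can disappear into background, and GV3101 tends to give low expression in cotton.

Change the strain first, with LBA4404 as the leading candidate. Its advantage over GV3101 is roughly tenfold in cotyledons. It also appears stronger in fibers, although the evidence is thin and the margin may differ.

To check, deliver one intron-containing 35S::GUS construct with LBA4404, EHA105 and GV3101 under identical conditions, using at least three independent ovule cultures each. Calculate 4-MU per minute per milligram of protein and subtract each strain's promoterless control. Also measure the wound marker GhWRKY40 against GhUBQ7 by qRT-PCR, relative to uninoculated cultures.

Repeat the entire panel in the strain that gives the most signal with acceptable stress. If wound responses could confound these promoters, try EHA105 with 0.01% Tween 20. Leave Silwet L-77 until last because, like LBA4404, it can raise wound-responsive transcription along with expression.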